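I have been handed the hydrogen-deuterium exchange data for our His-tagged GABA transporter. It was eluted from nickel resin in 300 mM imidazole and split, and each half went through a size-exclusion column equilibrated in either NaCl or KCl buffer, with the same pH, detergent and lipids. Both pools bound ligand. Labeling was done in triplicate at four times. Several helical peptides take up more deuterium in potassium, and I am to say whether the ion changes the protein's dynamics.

Could anything besides the ion explain this? If the nickel eluate had simply been diluted into the two buffers, I would worry about imidazole. It can raise exchange in one ion state and leave the other alone, so even equal carryover need not cancel.

But each half went through size exclusion into its own target buffer. That separates the protein from imidazole and from the elution buffer's sodium before equilibration begins. An add-back experiment would test something these samples no longer contain, so I can make the ordinary comparison.

For each peptide and time, I will calculate ΔD = D(K+) − D(Na+), where D is mean uptake. Its standard error is √(s²K/3 + s²Na/3), using the replicate standard deviation in each ion. I will set the significance threshold from our own scatter and give most weight to differences that hold at consecutive times.

Detergent, lipids and pH match, and both pools bind ligand. I will map the peptides that pass and report them as effects of replacing sodium with potassium.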